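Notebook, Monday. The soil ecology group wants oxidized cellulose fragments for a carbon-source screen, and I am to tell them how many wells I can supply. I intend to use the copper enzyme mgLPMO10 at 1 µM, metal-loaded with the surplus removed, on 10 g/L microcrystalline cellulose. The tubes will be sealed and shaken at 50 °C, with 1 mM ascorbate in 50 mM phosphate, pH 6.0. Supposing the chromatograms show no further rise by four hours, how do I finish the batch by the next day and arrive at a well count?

The count depends mostly on what I pipette at hour four. My instinct is to reach for ascorbate because it is cheap and gets consumed. But mgLPMO10 under these conditions stops with reductant and cellulose to spare, and active enzyme is the missing piece. More ascorbate would leave me with the same stalled batch in the morning. Adding both as insurance also loses wells, because that produces less than enzyme on its own.

So I need to reserve a second portion of protein as large as the first. At four hours I'll put that extra 1 µM straight into the existing suspension, close the tubes and shake for another 20 hours at 50 °C. Then I'll filter and quantify the oxidized sugars.

The number of wells is the product concentration times the recovered volume, after any cleanup, divided by the amount needed per well. I can't count on the second portion matching the first one's output. I'll top up with enzyme only and give the ecologists their number from the final measurement.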